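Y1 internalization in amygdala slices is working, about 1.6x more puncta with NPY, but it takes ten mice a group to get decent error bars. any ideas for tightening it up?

My best bet is variation between animals and slices, so pair within each mouse if you aren't already. Give one half of each slice NPY and the other vehicle, process them together, and analyze paired differences by mouse, keeping to one subnucleus.

Puncta counts are also sensitive to thresholds. Try the intracellular fraction of total cell fluorescence, scored blind at a fixed depth. If vehicle counts are high, allow 90 minutes of recovery, since cutting can release endogenous NPY. Recovering in a reversible Y1 antagonist (try 1 µM BIBP3226), washed out just before NPY, may also protect the baseline. That's unproven for Y1, so compare responses with and without it.

To see which matters, split your existing variance into mouse, slice and cell components, and add replicates at the noisiest level. Check that NPY is saturating too, comparing your dose with 1 µM. If little changes, ten mice is reasonable for an effect this size.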